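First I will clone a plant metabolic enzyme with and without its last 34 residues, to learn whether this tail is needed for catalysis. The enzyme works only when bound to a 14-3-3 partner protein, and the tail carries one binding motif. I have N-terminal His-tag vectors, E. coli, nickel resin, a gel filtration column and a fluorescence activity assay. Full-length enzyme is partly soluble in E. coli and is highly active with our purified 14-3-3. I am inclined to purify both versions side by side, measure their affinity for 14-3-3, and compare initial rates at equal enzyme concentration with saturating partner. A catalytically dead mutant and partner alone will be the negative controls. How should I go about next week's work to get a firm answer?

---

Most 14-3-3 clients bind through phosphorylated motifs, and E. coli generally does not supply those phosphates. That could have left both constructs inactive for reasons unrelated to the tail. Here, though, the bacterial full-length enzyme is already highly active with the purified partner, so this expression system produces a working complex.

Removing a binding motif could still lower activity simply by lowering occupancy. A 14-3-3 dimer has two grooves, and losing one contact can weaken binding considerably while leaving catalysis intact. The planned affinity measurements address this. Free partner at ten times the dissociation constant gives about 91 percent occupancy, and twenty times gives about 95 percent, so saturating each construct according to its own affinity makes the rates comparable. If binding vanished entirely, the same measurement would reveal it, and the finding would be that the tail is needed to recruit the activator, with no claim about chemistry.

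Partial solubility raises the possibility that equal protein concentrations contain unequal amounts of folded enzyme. It also hints that the enzyme is unstable without 14-3-3. If the partner protects newly made protein, deleting a binding motif might prevent recovery from a period spent alone. The resulting inactivity would reflect how the sample was prepared, and the full-length control could not reveal it.

Recovery on mixing is equally plausible on paper, so the remaining point is empirical rather than deduced. Truncated enzymes can retain partner binding while lacking activity after separate purification, even though co-expression yields a working complex. Support for this is limited, and chaperoning is an inferred explanation, but one additional preparation per construct would test for it.

Next week's comparison should therefore include both versions co-expressed with 14-3-3 and purified as complexes, alongside the mixed proteins and negative controls. Discard aggregates by gel filtration, and measure the enzyme content of each complex before assaying with saturating partner. An active truncation would establish that the tail is dispensable for catalysis in vitro. Inactivity by both routes, despite a soluble complex, would support a requirement with less certainty.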